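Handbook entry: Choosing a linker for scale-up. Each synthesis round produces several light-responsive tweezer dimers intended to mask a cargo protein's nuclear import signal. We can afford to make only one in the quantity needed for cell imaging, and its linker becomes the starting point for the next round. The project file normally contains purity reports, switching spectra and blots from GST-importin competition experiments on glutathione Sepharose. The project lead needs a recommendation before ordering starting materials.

Most people would scale up the compound with the weakest cargo band. However, these dimers can cling to Sepharose and lose their apparent activity, so that choice may steer future synthesis towards low stickiness instead of potency.

1. Incubate empty beads with cargo and each dimer. Persistent yellow colour or added cargo retention rules out the blot, while the dimer remains a candidate.
2. Mix 50 nM fluorescent signal peptide with each dimer at 20 µM, or with solvent, before adding importin. An established complex may resist displacement. Test isomers separately.
3. Titrate importin and read anisotropy, holding peptide and dimer constant so that the curves are comparable.
4. Fit the quadratic binding equation, which accounts for depletion, and calculate KD(compound)/KD(solvent). Check intensity, free dye and aggregation, since artefacts can distort the curves.
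5. Recommend the largest reproducible ratio. Extend curves that lack a plateau, and settle remaining ties by solubility or yield, because evidence for fine ranking is thin.
6. Run a small cell pilot before committing, since blocking peptide binding does not establish cellular activity.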